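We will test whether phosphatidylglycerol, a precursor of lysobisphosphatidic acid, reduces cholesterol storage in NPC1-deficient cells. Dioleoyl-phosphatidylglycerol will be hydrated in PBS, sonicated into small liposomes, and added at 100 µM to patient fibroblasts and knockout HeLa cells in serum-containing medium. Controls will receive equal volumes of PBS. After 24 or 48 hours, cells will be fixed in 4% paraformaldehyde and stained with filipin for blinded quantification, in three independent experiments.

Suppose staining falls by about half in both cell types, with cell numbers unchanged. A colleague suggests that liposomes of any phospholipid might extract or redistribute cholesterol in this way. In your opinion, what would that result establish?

My first question is whether the liposomes could simply act as a cholesterol sink. Cholesterol-free bilayers do accept cholesterol, and 100 µM supplies 100 nmol of phospholipid per millilitre, against roughly a few to ten nanomoles of cellular cholesterol in a small well. Capacity alone therefore doesn't dismiss your colleague's idea.

Access is the stronger constraint. External liposomes collect cholesterol from the plasma membrane, whereas the bright filipin signal in these cells lies in late endosomes and lysosomes, whose export route is defective. To halve that signal, a generic sink would have to drain the very pool that reaches the surface poorly. The medium also already contains lipoproteins and albumin, which accept cholesterol, and serum would partly load the liposomes while continuing to supply the cells. I would expect some surface extraction, but probably much less than a halving of storage.

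Could any endocytosed phospholipid redistribute cholesterol from within? Some dilution of the stored material is possible, but ordinary phospholipids are largely degraded there. Phosphatidylglycerol has a more direct route, since it can be converted to lysobisphosphatidic acid, which promotes cholesterol handling by NPC2. A generic effect of this size seems the less likely explanation, although PBS controls cannot exclude it.

I would take the result as establishing that DOPG liposomes substantially reduce filipin-detectable cholesterol storage in two NPC1-deficient cell types, without cell loss explaining it. That answers your stated question, and my expectation is that the effect depends largely on phosphatidylglycerol. The result would not by itself establish headgroup specificity or action through lysobisphosphatidic acid. For specificity, I would add matched 100 µM dioleoyl-phosphatidylcholine liposomes, expecting little clearance, and ideally another anionic lipid. Measuring lysobisphosphatidic acid would then show whether the proposed conversion accompanies the clearance.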